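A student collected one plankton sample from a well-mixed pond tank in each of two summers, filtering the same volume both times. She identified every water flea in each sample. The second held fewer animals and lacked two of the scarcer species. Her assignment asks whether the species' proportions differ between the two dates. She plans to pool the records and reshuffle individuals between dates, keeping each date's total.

Question 1: When would her plan mislead?

It would mislead if she subtracted the shuffled result as noise while partitioning a biomass decline. Fixed totals carry the decline into every shuffle. That task needs a baseline from random halves of each sample, with the same halves compared across years.

Question 2: Does that concern apply here?

No. She is asking only about proportions. Her null hypothesis is that both samples come from the same relative abundances, whatever their sizes, and pooling represents exactly that. The mixed tank also makes it reasonable to treat individuals as independent draws.

Question 3: How should she proceed?

She should calculate the chi-squared statistic, Σ(observed − expected)²/expected, for the species-by-date table. Each expected count is the row total times the column total divided by the grand total. She then shuffles the date labels 9,999 times and counts the b statistics at least as large as hers, giving p = (b + 1)/10,000. A small value is evidence that the proportions differed between those dates.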